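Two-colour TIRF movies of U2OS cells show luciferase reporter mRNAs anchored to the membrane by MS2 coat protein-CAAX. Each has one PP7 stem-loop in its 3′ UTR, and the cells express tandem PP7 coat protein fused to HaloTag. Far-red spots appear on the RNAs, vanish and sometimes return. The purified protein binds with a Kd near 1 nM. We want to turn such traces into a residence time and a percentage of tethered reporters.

Start with one visit. Since Kd = k_off/k_on, nanomolar affinity and a typical association rate suggest minutes of binding. That need not hold in cells, where this protein stays roughly 3 to 4 s and the loop is repeatedly refilled. The cause is unknown, so measure your own construct.

1. A constant chance of leaving gives the survival curve S(t) = exp(−t/τ), where τ is the mean dwell.

2. A molecule therefore survives a frame interval Δ with probability exp(−Δ/τ). At 12 s, that is only a few percent. Consecutive bright frames then usually show different molecules, and bridging gaps joins still more.

3. Resolving visits requires Δ ≤ τ/10, or about 0.3 s. Use 100 ms exposures, minimal bridging and about 1 nM Halo ligand, so that labelled visitors rarely follow each other closely.

4. Visits below a detection limit t₀ are lost. For an exponential, τ = Σ(tᵢ − t₀)/n. Sum over visits seen to begin and lasting at least t₀, and let n count only those seen to end by protein loss. This allows for truncated tracks.

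5. Bleaching adds another exit, giving 1/τ_observed = k_off + bP at laser power P. Vary P and test a roughly tenfold weaker loop. If power matters little and the mutant shortens visits, loss from a visible RNA means dissociation.

6. A duration threshold T retains exp(−T/τ) of visits. At 8 s that is about a tenth, so this filter would ruin a dwell estimate.

7. Over N independent visits, however, the chance that at least one qualifies is 1 − (1 − exp(−T/τ))^N, which approaches one as visits accumulate. Score recruitment separately on this basis. Use about 100 nM ligand and 500 ms protein and 300 ms RNA exposures, every 2 s for 5 min. In cells with more than 15 mRNAs, report the fraction with any colocalisation lasting at least 8 s. This fraction does not measure time occupied.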